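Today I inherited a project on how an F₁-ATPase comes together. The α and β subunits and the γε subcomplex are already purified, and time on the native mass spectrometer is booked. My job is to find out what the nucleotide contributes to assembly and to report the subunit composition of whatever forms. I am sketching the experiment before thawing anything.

The standard move is to compare ATP with AMP-PNP and attribute any difference to hydrolysis, but that swap also changes the ligand sitting in the site. The last αβ pair may be intolerant of changes that the first two accept. I could see only α₂β₂γε and conclude that ATP must be split, when ADP would have built the ring.

So I will include ADP, ATPγS and a blank alongside those two. Each reaction gets α, β and γε at 3:3:1, 2 mM MgCl₂ and, except for the blank, 2 mM nucleotide, followed by an hour at 4 °C. My ammonium acetate must contain the same additives, or the complexes will fall apart.

I will add one, two and three αβ masses to that of γε and record the highest rung each reaction reaches. ATP has to show the third under the same gentle settings, and missing species get a chromatographic cross-check.

Published experience is inconsistent, so my own comparison decides. If AMP-PNP does fall short, the spectra cannot tell me whether its ring never closed or simply broke easily.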